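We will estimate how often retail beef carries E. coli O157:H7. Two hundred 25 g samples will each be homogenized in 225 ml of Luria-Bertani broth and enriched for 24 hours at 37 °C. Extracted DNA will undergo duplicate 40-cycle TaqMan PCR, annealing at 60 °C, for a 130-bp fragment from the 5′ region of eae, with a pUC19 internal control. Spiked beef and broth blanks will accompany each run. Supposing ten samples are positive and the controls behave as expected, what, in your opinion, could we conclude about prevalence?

A TaqMan assay detects any DNA carrying its primer and probe sites, so its specificity depends on which organisms share that sequence. The eae gene encodes intimin. Its 3′ region varies among intimin types, but its 5′ region is conserved across O157:H7, many other Shiga toxin-producing E. coli, enteropathogenic E. coli and Escherichia albertii. Nonselective enrichment in LB lets all of these grow.

Would that cross-detection change the estimate? It would be negligible only if other eae carriers were much rarer in beef than O157:H7. Cattle commonly carry them, however, and they reach meat by the same routes, so they could account for most or all of the positives. The controls cannot resolve this. Spiked beef shows that O157:H7 is detectable, blanks check for contamination, and pUC19 checks for inhibition, but none identifies the source of a sample's signal.

Ten positives would therefore mean that 5% of samples contained detectable eae after enrichment, with a 95% confidence interval of roughly 2.4–9%. The number containing detectable O157:H7 could be anywhere from zero to ten.

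To estimate its prevalence, retest the extracts for a discriminating marker such as Z3276. Then culture the positive enrichments using O157 immunomagnetic separation and selective agar, and confirm O157 and H7 in the same isolate. Until then, report the result as the prevalence of eae-positive samples.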